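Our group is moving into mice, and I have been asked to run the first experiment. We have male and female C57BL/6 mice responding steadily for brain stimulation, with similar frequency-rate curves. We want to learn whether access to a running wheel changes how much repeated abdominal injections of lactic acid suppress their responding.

Each drop I record will reflect both acid strength and the animal's sensitivity, which baselines cannot reveal. Among Fischer 344 rats, females can need just a third of the male concentration, 1.8% against 5.4%, and the male strength may nearly silence them, with recovery incomplete after two weeks. That last point is tentative, and labs differ on the sex effect, so I must check mice afresh. I will titrate upward from weak acid within each sex, match partial reductions in maximal rate, and reinject only mice back at their original baselines.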